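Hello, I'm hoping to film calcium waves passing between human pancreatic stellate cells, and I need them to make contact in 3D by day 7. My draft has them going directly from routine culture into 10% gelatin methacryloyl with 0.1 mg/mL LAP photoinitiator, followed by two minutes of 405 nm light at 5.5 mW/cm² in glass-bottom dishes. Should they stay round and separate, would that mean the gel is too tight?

Your cells will be sitting in LAP when the light comes on. That exposure kills many human pancreatic stellate cells and blocks proliferation, so roundness would not prove the gel too tight. Add the antioxidant N-acetylcysteine to their medium at 5 mM, from a pH 7 stock, for two hours at 37 °C. Wash three times with phosphate-buffered saline, harvest, embed and cure promptly. Although you will still lose some cells, more survive, and they branch into networks within a week. Keep your gel recipe and film pretreated cultures on day 7.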